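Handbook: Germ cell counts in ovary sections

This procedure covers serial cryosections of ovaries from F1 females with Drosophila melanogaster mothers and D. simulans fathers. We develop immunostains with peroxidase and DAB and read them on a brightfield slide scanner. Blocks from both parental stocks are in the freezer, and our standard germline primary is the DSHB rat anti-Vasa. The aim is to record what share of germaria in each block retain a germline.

1. Replace the standard primary with an anti-Vasa that recognizes both species. The rat monoclonal sees only the melanogaster protein, whereas hybrid germ cells may display only the simulans protein until after stage 3. An occupied germarium can therefore stay blank beside a dark brown older egg chamber.

2. Validate the replacement on germaria from both parental blocks, because not every polyclonal cross-reacts. A starting point for a rabbit polyclonal is 1:500 on tissue fixed for 30 minutes in 3.7% formaldehyde. Titrate it for sections, and include a slide without primary to reveal background.

3. Choose development time and scanner settings using hybrid germaria. Their signal may be faint, and stopping the reaction when melanogaster tissue looks right can leave them unreadable.

4. Co-stain spare sections with both antibodies, using distinguishable fluorescent secondaries so that you compare the same cells. Divide the germaria positive only with the cross-reactive antibody by all those positive with it to estimate the monoclonal's miss rate. Repeat this for new strains or ages, since the late appearance of melanogaster Vasa is thinly documented and its cause is unknown.

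5. Follow each apparently empty germarium through its sections, and stain adjacent ones for Traffic jam and alpha-spectrin. These test absence without relying on Vasa. Traffic jam marks somatic cells, round spectrosomes mark stem cells or cystoblasts, and branched fusomes mark cysts. Require both a spectrosome and niche position to identify a stem cell, because differentiating cells can lie at the tip.

6. Record occupied germaria over total germaria scored, counting each once across the series. Name the antibody and state which ovaries were embedded. Real depletion is substantial in these hybrids, so embedding only developed ovaries changes what the fraction means.

7. Annotate negatives on archived monoclonal slides as lacking detectable melanogaster Vasa. Stain fresh sections before describing them as germ cell loss, because the old slides cannot distinguish missing cells from unlabeled ones.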